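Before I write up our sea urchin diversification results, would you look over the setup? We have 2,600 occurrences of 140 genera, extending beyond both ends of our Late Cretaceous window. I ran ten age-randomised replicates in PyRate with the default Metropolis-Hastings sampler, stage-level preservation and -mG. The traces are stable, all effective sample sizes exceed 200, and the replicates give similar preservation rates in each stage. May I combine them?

Yes, go ahead. Gamma preservation heterogeneity (-mG) becomes a concern when it is paired with Gibbs sampling on very large datasets, where individually stable runs can end up at very different preservation rates. You used Metropolis-Hastings, and your replicates agree, so that concern does not apply. Keep -mG, since it usefully allows some urchin lineages to fossilise more readily than others. Discard the burn-in from each replicate, pool the posterior samples, and report origination, extinction and preservation rates with their credible intervals, which will then include dating uncertainty.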